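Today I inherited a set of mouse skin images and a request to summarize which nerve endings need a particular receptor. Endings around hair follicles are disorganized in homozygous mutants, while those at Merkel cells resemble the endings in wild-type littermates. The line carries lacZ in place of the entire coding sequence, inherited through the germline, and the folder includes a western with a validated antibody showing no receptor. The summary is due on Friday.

Could leftover receptor be protecting the Merkel endings? That happens when a trap leaves coding exons intact and some transcripts splice around it, and I would then want a verified deletion. But these mice have no coding sequence left, and the blot agrees. I already have the null.

I'll score the images blind, compare genotypes with each animal as one replicate, and give confidence intervals. If the pattern holds, I'll write that follicle endings need the receptor for normal structure at this age and Merkel endings do not. No further breeding is needed.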